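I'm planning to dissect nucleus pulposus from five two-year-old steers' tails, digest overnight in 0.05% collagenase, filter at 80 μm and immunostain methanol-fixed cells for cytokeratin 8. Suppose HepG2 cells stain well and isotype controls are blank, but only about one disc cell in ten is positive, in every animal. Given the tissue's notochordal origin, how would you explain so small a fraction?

Let's start with what the isolation assumes. Collagenase digestion and sieving suit cartilage, whose small, sturdy cells come out singly. Classic notochordal cells are large, vacuolated and joined in clusters, so an 80 μm filter could remove the very cells we want. That would be a serious concern in a young pig or rat. Cattle, however, lose most such cells very early, and by two years the nucleus contains mainly small, chondrocyte-like cells scattered through matrix.

We can size the possible loss. To turn a true 50% into 10%, we would have to lose about eight of every nine positive cells while keeping the negatives. Losing some residual clusters could lower our figure, but loss on that scale is unlikely in this tissue. Including some inner annulus would also dilute the positives, but it would have to supply about four fifths of our cells to do the same.

Could we be missing the antigen? HepG2 cells are human, so they don't establish bovine reactivity, but clearly filamentous staining in some disc cells would. Keratin 8 is intracellular, sheltered from collagenase and well preserved by methanol. We might miss weak expressers, but widespread false negatives are improbable.

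So we would read the result as real: adult bovine nucleus pulposus retains a minority of roughly 10% with a notochord-like keratin phenotype. Origin and present expression are different things. The other cells may be notochordal descendants that switched off keratin 8 as they matured, or cells that entered from neighbouring tissue. Maturation is the explanation we would favour, though this stain cannot distinguish them, and we shouldn't conclude that only a tenth are of notochordal origin. Staining intact sections would refine the fraction and show whether the positive cells sit in small groups.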